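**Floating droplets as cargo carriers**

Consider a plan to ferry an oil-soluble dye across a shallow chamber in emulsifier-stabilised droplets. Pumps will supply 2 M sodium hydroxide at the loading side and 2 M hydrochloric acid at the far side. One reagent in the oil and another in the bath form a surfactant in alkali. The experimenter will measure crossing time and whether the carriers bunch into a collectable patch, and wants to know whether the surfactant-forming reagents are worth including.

Carrying cargo and collecting it are separate tasks, and they may have separate causes. A new surfactant can pull a surface away from its source by lowering the tension there, so a successful crossing looks like evidence of chemical propulsion. However, a known amine and aldehyde emulsion circulates in two counter-rotating vortices under these feeds even when either reagent is withheld. Its droplets cluster only when both reagents and base are present. Any new carrier should be tested for the same division.

Begin by fixing the operating conditions. A workable arrangement is a 12 mm well holding 160 µL, initially at pH 2, with each feed at 90 µL/h and a perpendicular outlet drawing 180 µL/h. Keeping feeds and depth constant is the essential part of the comparison, because changing them can change the current itself.

Next, prepare three dye-loaded formulations: the complete one, one lacking the oil's reagent, and one lacking the bath's reagent. Use the same emulsifier, droplet size and droplet number in each.

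Film every formulation, map its flow, average the velocities over 120 s and note crossing times. Then score bunching on its own. A single figure for dye collected would hide which task had failed.

Finally, compare the three. Circulation that continues without product cannot be credited to it, though the product may still influence speed. Transport that ceases or slows markedly in both reduced formulations has a contribution from the product. An effect in only one points to the reagent left out. Judge bunching in the same way.

Keep the reagents for transport if both omissions clearly impair crossing. If they matter only for bunching, keep them for collection, or try a strong surfactant added to the bath, which clusters the amine and aldehyde emulsion without any reaction. If neither task suffers, use the simpler droplets.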